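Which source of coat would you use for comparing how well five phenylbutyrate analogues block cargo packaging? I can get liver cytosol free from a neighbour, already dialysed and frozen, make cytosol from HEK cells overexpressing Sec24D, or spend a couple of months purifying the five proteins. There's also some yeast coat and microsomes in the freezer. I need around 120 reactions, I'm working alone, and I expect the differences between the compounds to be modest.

I'd use the liver cytosol, because modest differences demand one consistent batch and plenty of replicates. Secure enough for about 150 reactions in single-use aliquots. If it was dialysed into acetate, which may compete with your compounds at the Sec24 B site, first desalt it into 20 mM HEPES pH 7.2, 110 mM KCl and 2 mM MgCl2. Use that buffer for the final membrane wash and reactions too. Titrate the cytosol over roughly 1 to 4 mg/ml, choose a subsaturating dose, and confirm that phenylbutyrate inhibits packaging. Run all five analogues alongside the parent each day, pH-matched.

The alternatives rank as follows:

1. HEK cytosol is the fallback if liver buds poorly or Sec24D is your specific target, but pool the preps because expression varies.
2. Purified coat is worth the two months only if you need to show direct action, or cytosolic binding or metabolism distorts the ranking.
3. Yeast coat suits a quick pilot, but its ranking may not carry over to mammalian Sec24.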